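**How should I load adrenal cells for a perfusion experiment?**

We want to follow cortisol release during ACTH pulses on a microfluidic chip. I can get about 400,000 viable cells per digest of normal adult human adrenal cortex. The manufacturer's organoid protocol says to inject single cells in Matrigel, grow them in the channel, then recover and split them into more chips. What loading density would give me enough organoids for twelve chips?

Grow the organoids off the chip, floating in matrix-free medium, and load them intact by passage three. A Matrigel channel embeds cells just as a dome does. Embedded adult adrenal cells tend to grow adherently, and you would probably lose most on splitting. They divide sparingly and need to self-assemble, which gel likely hampers.

Leave 1.6% Pluronic F-127 in PBS on a 24-well plate for two hours at room temperature, then rinse twice with PBS. At 30,000 cells each, your digest fills about thirteen wells. Use supplemented advanced DMEM/F-12 organoid medium with, per mL, 200 ng WNT3A, 500 ng R-spondin1, 50 ng each of EGF and FGF2, 25 ng FGF7 and 100 ng FGF10. Refresh it every three days without discarding aggregates.

Track cells recovered over cells seeded to plan splits and chip numbers. Later passages add little, so cover any shortfall with more starting wells.

The evidence is limited and comes from plates. Pilot one chip with a trap or mesh, checking retention and ACTH-stimulated cortisol.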